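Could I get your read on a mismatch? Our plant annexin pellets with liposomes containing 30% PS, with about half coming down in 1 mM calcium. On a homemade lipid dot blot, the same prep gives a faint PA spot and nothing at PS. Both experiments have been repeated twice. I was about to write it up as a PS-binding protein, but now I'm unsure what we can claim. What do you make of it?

I'd trust the liposomes over the blot. Annexins bind PS in a bilayer through calcium bridges, which dried spots reproduce poorly, and PS can wash off the membrane. If your blot buffers lacked calcium, that alone could explain the blank. Blocking before adding the protein can also erase a PS signal, possibly by covering the head groups. If you repeat the blot, include calcium and put one dried membrane straight into fresh blocking buffer already containing the annexin, alongside a pre-blocked one. The faint PA spot is weak evidence, since PA often attracts proteins nonspecifically on blots.

For now, you can say that the protein co-sediments with PS-containing liposomes in 1 mM calcium. Calling it PS-binding needs controls, because calcium can precipitate protein and annexins can also bind neutral lipids. If you haven't already, run protein with calcium but no liposomes, PC-only liposomes with calcium, and PS liposomes with 2 mM EGTA instead. Pre-spin the protein at the assay speed and quantify both pellet and supernatant. Releasing the pelleted protein with EGTA is a good sign of reversible binding.

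To test specificity, compare PS, PA and PG at 10% and 30% in PC, with about 10 µM, 100 µM and 1 mM calcium, since high calcium can hide preferences. Calcium also aggregates PA vesicles, so confirm any doubtful result by flotation.

If the controls are clean and PS wins, claim a PS preference. If all three bind similarly, which is common for annexins, write "calcium-dependent binding to anionic phospholipids, including PS". Neither claim needs a positive blot.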